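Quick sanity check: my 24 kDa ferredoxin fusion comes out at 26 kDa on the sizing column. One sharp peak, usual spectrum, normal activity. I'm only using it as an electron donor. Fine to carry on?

Yes, carry on. An apparent 26 kDa for a 24 kDa protein is well within the normal error of a sizing column, which responds to shape as well as mass. One sharp peak with the usual spectrum and normal activity is just what you'd expect from a healthy monomer.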